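A flow cytometrist naturally assumes that albumin won't affect a protein that doesn't bind it. Yet at blood-like concentrations, it can boost that protein's signal for binding something else, possibly by keeping the target off the plastic.

A microbiologist trusts phosphate buffer because bacteria grow in it. Yet concentrated phosphate can make organic acids far more inhibitory, perhaps through ionic strength. In each case there is enough background material to change the answer.

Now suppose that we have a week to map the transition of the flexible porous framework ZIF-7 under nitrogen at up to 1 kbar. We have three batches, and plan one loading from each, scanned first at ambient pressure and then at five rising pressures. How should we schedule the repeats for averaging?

Notice that our medium, too, is overwhelmingly plentiful, so weak interactions can matter. Nitrogen is our albumin or phosphate, with a complication: a solid may remember it. Later repeats could read low, and three identically treated batches would agree on the error.

For ZIF-7, that needs checking. In its relative ZIF-4, hours of nitrogen, far below published collapse limits, leave the transition tens of kelvin higher, probably because gas lodges in the pores. Much of the powder stops responding, some by becoming a dense polymorph.

So schedule an exposure series first, holding fresh portions for perhaps 6, 12, 24 and 48 hours. Handle each as a new material, remeasuring its ambient-pressure transition and its phase fractions by diffraction. Average only runs between which those properties hold steady.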